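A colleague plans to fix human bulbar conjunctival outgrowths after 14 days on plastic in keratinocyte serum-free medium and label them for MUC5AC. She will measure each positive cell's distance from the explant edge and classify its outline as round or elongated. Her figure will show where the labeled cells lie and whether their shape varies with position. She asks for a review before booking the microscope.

The plan is sound, and immunostaining is the right tool for it.

This culture system does cause trouble when positive cells are offered as evidence of sustained MUC5AC production. Labeling survives to day 14, by which time the transcript has dropped out of detection and lysates retain only a trace of the full-size protein. A figure about output would therefore need a blot comparing the outgrowth with fresh cells from its donor.

Her figure, however, concerns position and outline. Both are properties of the labeled cells that she can observe directly, and neither depends on how much mucin those cells are making. A positive cell near the explant is still near the explant if its synthesis is low, and an elongated one is still elongated. Lysing the wells would destroy the very information she wants, so an added blot would contribute nothing to the answer.

She should keep her normal staining controls, call the cells MUC5AC-positive in the legend, and book the microscope as planned.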